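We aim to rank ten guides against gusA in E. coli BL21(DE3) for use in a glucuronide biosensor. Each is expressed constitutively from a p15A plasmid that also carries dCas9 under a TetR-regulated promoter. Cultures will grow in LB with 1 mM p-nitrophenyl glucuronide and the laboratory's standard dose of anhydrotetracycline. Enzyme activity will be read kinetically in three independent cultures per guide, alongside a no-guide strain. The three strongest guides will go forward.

We will induce dCas9 as planned and compare each guide with the identically treated no-guide strain. Induction becomes a problem when the inducer itself suppresses the target, as the 0.2% arabinose used for pBAD can do to gusA. In that arrangement it is best to begin with no arabinose and rely on promoter leak. Here the inducer is anhydrotetracycline, which is not a carbon source and does not cause catabolite repression, so that reason for withholding induction does not apply.

Harvested cells will be washed to remove product formed during growth. We will measure OD600 and permeabilize them so that transport does not limit the reaction. After adding fresh substrate, we will record absorbance at 405 nm each minute at 37°C.

Activity will be 1000 times the linear absorbance change per minute, divided by the product of cell volume in mL and OD600. Knockdown will be control activity over guide activity, with a no-guide culture lacking glucuronide marking the baseline. We will report geometric means with individual replicates and select the three largest reductions.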